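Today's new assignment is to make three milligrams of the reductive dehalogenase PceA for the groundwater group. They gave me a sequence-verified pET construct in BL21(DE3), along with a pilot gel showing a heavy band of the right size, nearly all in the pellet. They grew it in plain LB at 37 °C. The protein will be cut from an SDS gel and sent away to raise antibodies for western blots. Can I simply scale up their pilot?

Host choice would worry me if anyone needed this protein to dechlorinate something. BL21(DE3) can give poorly active reductive dehalogenases, and for catalysis I would begin with trc in DH5α plus a high-copy B12 uptake plasmid. But this antigen comes out of a denaturing gel, so folding and cofactor loading have no bearing on its usefulness. I just need plenty of polypeptide, and inclusion bodies provide that. I'll scale up the existing culture, wash the inclusion bodies, run the preparative gel, and confirm the band's identity before shipping it.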